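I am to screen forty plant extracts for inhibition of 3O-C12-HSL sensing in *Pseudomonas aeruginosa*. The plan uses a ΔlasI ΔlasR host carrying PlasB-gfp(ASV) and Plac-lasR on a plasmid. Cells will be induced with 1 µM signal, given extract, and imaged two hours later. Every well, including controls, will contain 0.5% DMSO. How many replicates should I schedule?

Solvent effects are the obvious worry, but DMSO is matched throughout, so it won't explain differences between wells.

What I haven't established is that the borrowed parts work as advertised in this host. Expression and protein turnover depend on the cell's own machinery, and repeating a measurement cannot repair either. Here all the receptor must come from a lac promoter, and inhibition only shows as old GFP disappears. Without receptor I would have nothing to inhibit, and with lingering GFP I could discard good inhibitors.

Plac-lasR can supply no detectable activity in *P. aeruginosa*, probably through weak expression, and GFP(ASV) can have a half-life of about six hours. Results vary between labs, so I need to check ours.

I'll use ΔlasI with chromosomal lasR intact, unless the double mutant responds in a six-hour comparison of both hosts with solvent and 1 µM signal. I'll measure GFP decay in buffer lacking nutrients and signal, and plan to give extract and signal together to uninduced cells, imaging for at least six hours. Since 1 µM may or may not saturate, I'll pilot log-spaced doses from 1 nM to at least 10 µM, confirm a plateau and sample closely around the midpoint. The scatter there will set my replicate number.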